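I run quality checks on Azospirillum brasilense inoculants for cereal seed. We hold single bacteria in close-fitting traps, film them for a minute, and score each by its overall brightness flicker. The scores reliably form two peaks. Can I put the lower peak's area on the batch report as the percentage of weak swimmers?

That area may overcount them, because tightly confined swimmers can alternate between vigorous and quiet spells. Check whether your species does so. For each cell, plot the intensity standard deviation in sliding 5-second windows, divided by an empty trap's. If the pooled values have two modes, fit two Gaussians and set a threshold where the weighted curves cross. Count only cells that stay below it, trying 90 percent of windows as an untested cutoff. Report time spent slow separately. If the count keeps falling with longer observation, it is an upper bound.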